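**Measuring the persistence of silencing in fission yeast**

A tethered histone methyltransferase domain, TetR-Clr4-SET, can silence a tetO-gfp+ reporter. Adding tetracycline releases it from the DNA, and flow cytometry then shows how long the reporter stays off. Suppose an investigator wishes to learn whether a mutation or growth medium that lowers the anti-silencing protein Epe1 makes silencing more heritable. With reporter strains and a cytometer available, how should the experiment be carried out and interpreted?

Persistence can be compared as memory only when cultures begin in comparable states. In normal medium, the standard assay works well for wild type, which regains GFP over 24 hours, and epe1Δ, in which most cells remain off.

Indirect ways of lowering Epe1 behave differently. Deleting the glucose receptor gene git3, or growing cells in 0.1% glucose with 3% glycerol, increases silencing just outside the native mating-type boundary. Each thus looks like a substitute for epe1Δ. Yet both, for unknown reasons, weaken silencing of the synthetic reporter before tetracycline is added. Cells that begin this way can become GFP-positive even when inheritance is intact.

The procedure therefore starts before release.

1. Prepare the mutant or treated culture together with the wild-type reporter strain in normal glucose.
2. Measure both without tetracycline, keeping the instrument settings and size gate identical.
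3. Compare the entire GFP distributions, and confirm any difference in independent cultures.
4. If the distributions agree, add tetracycline and follow the off fraction over 24 hours.
5. If the test culture is reproducibly shifted toward higher GFP, report the initial silencing defect separately and leave its inheritance unresolved in this assay.

Dividing by the starting off fraction is no substitute for the last step. It aligns the curves on a graph without aligning the chromatin states that produced them. Nor does a slowly falling curve settle the matter. Silencing decays more slowly in low glucose, but growth also appears slower, and fewer divisions mean less dilution of histone marks by replication.

For git3Δ, inheritance can instead be examined in RNAi-deficient ago1Δ cells, whose pericentric silencing depends on it. Silencing of otr::ura4+ in that background is restored by epe1Δ and partially restored by git3Δ. This alternative is not established for low glucose. Choose the ago1Δ test for git3Δ, and for low glucose, confine the conclusion to its effect on initial silencing.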